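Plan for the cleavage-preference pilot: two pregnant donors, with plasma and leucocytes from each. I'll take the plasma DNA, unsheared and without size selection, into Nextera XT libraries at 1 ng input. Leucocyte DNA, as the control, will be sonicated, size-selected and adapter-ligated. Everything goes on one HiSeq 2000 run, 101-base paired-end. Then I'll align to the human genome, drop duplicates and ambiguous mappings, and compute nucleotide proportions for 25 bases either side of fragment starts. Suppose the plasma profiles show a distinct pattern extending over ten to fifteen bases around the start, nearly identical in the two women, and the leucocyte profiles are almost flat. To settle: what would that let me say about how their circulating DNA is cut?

The information sought lies at the two ends of each plasma molecule, where nucleases cut it in the body. Those ends survive extraction, and omitting shearing appears to protect them. Nextera XT, however, fragments DNA itself: Tn5 transposase cuts within a molecule and attaches an adapter at the new cut. Only pieces lying between two insertions carry both adapters and amplify. The outer pieces, which hold the natural ends, have just one adapter and are left behind. Many plasma molecules, being only about 166 bases long, will yield no usable insert at all.

Each aligned plasma read therefore starts at a Tn5 insertion site. Tn5 has a sequence preference spanning its nine-base target and several flanking bases, which fits a pattern ten to fifteen bases wide. The same enzyme would give nearly the same pattern in both women. Ordinary PCR or sequencer bias would only reweight the fragments, and the flat leucocyte profiles argue against a large platform effect. Tagmentation replaces essentially every end being measured, so neither filtering nor subtracting the motif can recover the originals.

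The leucocyte DNA takes a different route. Sonication breaks it with little sequence preference, mostly confined to the break itself, and ligation records those breaks. Its profile should be almost flat, so the contrast would appear even if circulating DNA were cut entirely at random.

The result would therefore support no conclusion about cleavage preference in the circulation, because the pattern is almost certainly the Tn5 signature. Tagmenting the leucocyte DNA should reproduce it, with approximate symmetry about the fifth base of the read. The plasma libraries should instead be made by end repair and adapter ligation of unsheared DNA, which preserves native 5′ ends, using the same kit as for the sonicated control. If native 3′ ends also matter, a single-stranded preparation without end repair is needed.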